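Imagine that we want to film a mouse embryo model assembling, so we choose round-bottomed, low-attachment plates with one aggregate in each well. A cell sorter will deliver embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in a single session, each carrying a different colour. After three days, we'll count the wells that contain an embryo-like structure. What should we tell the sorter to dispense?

A quick count of closed endoderm shells could include failures with only ES inside. In microwells, too much XEN can surround ES and exclude TS, and you should watch for the same in these plates. The dose that makes this common is still uncertain, and results vary among labs. So give some rows five XEN and others ten, then examine ES–TS contact along with the shell. Until that test shows that more XEN builds more correct structures, dispense four or five XEN, five or six ES and about fourteen TS.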